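Plankton surveys from merchant ships are meant to track ocean life over decades. But the water they sample can show no warming while the wider region heats up. One possible explanation is that routes wander into colder areas, so that later records describe different places.

Fly geneticists face something similar when measuring how much developing wing is occupied by slow-growing mutant cells. Coverage is lower in males, and nobody knows why. A batch with extra females can therefore make a useless treatment look helpful. In both fields, a change in what gets sampled can pose as a change in what is studied.

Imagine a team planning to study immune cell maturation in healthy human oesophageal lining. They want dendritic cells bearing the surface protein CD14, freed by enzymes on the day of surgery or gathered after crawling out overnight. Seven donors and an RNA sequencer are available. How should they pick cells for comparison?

Crawling is an entrance test that only the second sample takes, and such tests tilt averages towards whoever passes. Cell types are this team's routes or sexes. If sedentary cells also carry CD14, their genes will seem to fade with maturation.

Healthy skin offers a precedent, though laboratories' findings are mixed. There, CD14-bearing macrophages lacking a second protein, CD1c, can stay behind while dendritic cells carrying both depart. For oesophagus this is only a suspicion. The team should stain fresh digests, emigrants and digested leftover tissue for both proteins. If CD1c-negative cells stay behind, they should sort cells carrying both from each preparation, after checking that a day in culture does not turn negatives positive.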